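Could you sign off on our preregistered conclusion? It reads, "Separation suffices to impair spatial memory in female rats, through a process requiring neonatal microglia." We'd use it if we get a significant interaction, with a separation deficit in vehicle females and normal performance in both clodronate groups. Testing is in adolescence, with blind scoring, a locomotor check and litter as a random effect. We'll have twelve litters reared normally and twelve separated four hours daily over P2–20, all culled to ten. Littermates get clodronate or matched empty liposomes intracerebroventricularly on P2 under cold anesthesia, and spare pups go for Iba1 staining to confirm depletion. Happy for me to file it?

Your clodronate comparison is well matched, since littermates share the dam, the cold, the needle and the lipid. Blind scoring and the locomotor check cover the obvious ways of mistaking something else for memory, and modeling litter keeps sisters from counting as independent evidence. Clodronate could disturb development by itself, but normal performance in both depleted groups would argue against that obscuring the result, and Iba1 will tell you whether depletion happened.

The rearing comparison is matched too, but consider which animals would show the deficit. They would have been chilled, had a needle passed into the brain and received liposomes that phagocytes engulf, all on the day separation began. The rat in your sentence has only been separated. That gap matters because injury and particle uptake can prime microglia, the very cells you propose as the mechanism.

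Suppose separation is harmless to memory alone, but harmful once microglia have been primed. Normally reared vehicle females would be fine, having had only the injection. Separated vehicle females would be impaired, having had both insults. Both clodronate groups would be fine, having lost the cells that connect the two. You would get exactly your predicted interaction while "suffices" was false. I can't say that priming will occur, but none of your four groups could reveal it.

You can probably close that gap without more litters. Culling to ten should leave about five females in each, or more if you retain females preferentially and consistently. Spreading them over three treatments costs some precision, but keeps all twelve litters per rearing condition.

So before filing, please add female littermates that receive neither anesthesia nor injection in both rearing conditions, and make a separation deficit among them a further requirement for that conclusion. If they show it alongside your predicted pattern, use the sentence. If they don't, the registered fallback should say that separation impaired memory in females given neonatal vehicle injections under cold anesthesia, and that clodronate prevented this impairment.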